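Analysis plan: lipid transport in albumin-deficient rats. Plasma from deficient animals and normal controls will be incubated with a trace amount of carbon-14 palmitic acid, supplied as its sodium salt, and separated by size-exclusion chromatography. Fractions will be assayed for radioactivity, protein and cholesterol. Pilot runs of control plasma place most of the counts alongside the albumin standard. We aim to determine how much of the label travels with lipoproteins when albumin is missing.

**Basis for assigning peaks.** An albumin-sized peak is ambiguous when palmitate is attached to a phosphorothioate oligonucleotide. That backbone binds tightly to other proteins of similar size, which can hold the signal at 60–80 kDa even without albumin. Our tracer is the fatty acid alone, so that source of binding is absent. Albumin is its established main carrier, and lipoproteins are the expected alternative. We will use conventional assignments without screening for backbone-binding proteins.

**Steps.**

1. Calibrate the column with albumin and isolated VLDL, LDL and HDL. Fix the elution windows before examining the experimental traces, and check them against the cholesterol profiles.

2. Measure albumin, non-esterified fatty acids and lipoprotein lipids in each plasma sample, since albumin deficiency also changes the circulating lipid pool.

3. Incubate equal plasma volumes with equal amounts of tracer for the same time and at the same temperature. Alternate the two genotypes in the run order.

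4. Run tracer in buffer and a blank afterwards to assess sticking and carryover.

5. Subtract background and correct for quenching. Calculate recovery as total eluted activity divided by injected activity, because fatty acid that dissociates can be lost on the column.

6. Divide the activity in each window by total eluted activity. Assign the 60–80 kDa window in controls to albumin, and sum the VLDL, LDL and HDL windows to obtain the lipoprotein share.

7. Compare that share between genotypes, treating each animal as one replicate. Report the difference with a confidence interval, and give recovery for each group alongside it.

**Interpretation.** We expect the albumin peak to shrink sharply and the lipoprotein share to rise. We will read that pattern as redistribution of palmitate to lipoproteins. If recovery differs appreciably between groups, we will also express each window as a fraction of injected activity.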